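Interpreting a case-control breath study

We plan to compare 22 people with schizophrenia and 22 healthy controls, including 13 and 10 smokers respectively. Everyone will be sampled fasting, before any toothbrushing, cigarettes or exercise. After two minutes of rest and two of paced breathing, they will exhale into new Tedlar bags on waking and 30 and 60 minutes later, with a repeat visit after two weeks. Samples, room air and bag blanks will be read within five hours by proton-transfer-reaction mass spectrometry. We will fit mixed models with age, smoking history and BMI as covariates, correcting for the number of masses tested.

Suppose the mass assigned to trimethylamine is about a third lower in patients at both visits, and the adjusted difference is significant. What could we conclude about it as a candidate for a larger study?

Let's follow a trimethylamine molecule, starting in someone who may smoke. We have 59% smokers among patients and 45% among controls. Even if smoking abolished the signal, that imbalance would lower the patient mean by only a quarter. With sampling before cigarettes and adjustment for smoking history, smoking is an unlikely explanation for a drop of a third.

Our molecule next crosses a wet mouth and waits up to five hours in a cooling bag, where it can stick to the wall or dissolve in condensate. We may lose some, and blanks won't reveal that. But to create this result, patients' bags would need a third lower recovery at both visits. With identical bags and comparable delays, we would mainly expect lower readings and more scatter in both groups.

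Finally, it is protonated and appears at mass 60, beside the carbon-13 form of acetone. That contributes about 3% of acetone's large mass-59 signal, enough to rival or exceed trimethylamine in fasting breath. A high-resolution instrument separates 60.081 from 60.053; at unit resolution, we must subtract the acetone contribution before trusting the name. This bears on which compound differs, while the measured difference remains.

We can conclude that this signal is a repeatable, schizophrenia-associated candidate worth a larger study, with its identity provisional until that acetone check is made. We cannot yet call it diagnostic or caused by the illness, so the follow-up should confirm it chemically, record diet, and include unmedicated patients and psychiatric controls.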